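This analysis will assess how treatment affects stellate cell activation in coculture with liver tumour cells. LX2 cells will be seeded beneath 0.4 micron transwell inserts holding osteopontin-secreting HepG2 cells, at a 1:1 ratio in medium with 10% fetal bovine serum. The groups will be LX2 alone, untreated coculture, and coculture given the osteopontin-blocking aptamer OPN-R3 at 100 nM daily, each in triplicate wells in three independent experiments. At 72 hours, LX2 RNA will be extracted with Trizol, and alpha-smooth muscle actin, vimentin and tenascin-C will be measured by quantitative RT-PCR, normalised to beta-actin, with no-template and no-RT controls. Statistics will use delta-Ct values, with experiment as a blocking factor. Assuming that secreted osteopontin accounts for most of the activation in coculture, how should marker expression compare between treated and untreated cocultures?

If I picture an LX2 cell here, it settles on stiff plastic in 10% serum, which already pushes it towards activation. Could it have no room left to respond? LX2 cells are partly activated in these conditions but generally remain inducible, so I expect a raised baseline and a narrower window, which the LX2-alone group will define. Over the following hours, osteopontin diffuses through the membrane and adds a sustained stimulus.

The aptamer crosses those pores easily too, but it meets serum nucleases. Unmodified RNA would disappear quickly, whereas OPN-R3 is chemically stabilised, lasts for hours and is replenished daily. At 100 nM, it should start above both its binding constant and the likely osteopontin concentration. Blockade may weaken before each dose, but it would have to lapse for much of the day to erase the effect. At harvest, prompt Trizol lysis captures the cell's state before these transcripts can change appreciably.

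I therefore expect alpha-smooth muscle actin, vimentin and tenascin-C mRNA all to be lower in treated than in untreated cocultures, giving higher delta-Ct values (target minus beta-actin). They should fall towards the LX2-alone level, probably without quite reaching it, and vimentin may shift least because it is already abundant.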